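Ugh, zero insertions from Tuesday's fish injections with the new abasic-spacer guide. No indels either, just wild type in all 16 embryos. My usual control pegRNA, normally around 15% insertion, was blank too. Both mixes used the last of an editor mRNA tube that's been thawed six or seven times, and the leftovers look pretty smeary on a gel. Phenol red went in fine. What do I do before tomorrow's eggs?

Your editor mRNA has almost certainly degraded. The blank control and smeary gel both point there, so the abasic guide hasn't had a fair test yet.

Use an unthawed aliquot, or borrow mRNA or editor protein. Otherwise, transcribe a capped, polyadenylated batch today. Heat a sample in formamide loading dye at 70°C for five minutes and check for one strong full-length band. Freeze single-use 1 to 2 µl aliquots at -80°C.

Tomorrow, make new mixes on ice with fresh water and guide aliquots, in case RNase contributed. Inject both guides into the same clutch at your usual dose. If the control stays blank with intact mRNA, check the guide stocks and genotyping next. If good editor isn't ready, leave the dividers in and wait a day.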